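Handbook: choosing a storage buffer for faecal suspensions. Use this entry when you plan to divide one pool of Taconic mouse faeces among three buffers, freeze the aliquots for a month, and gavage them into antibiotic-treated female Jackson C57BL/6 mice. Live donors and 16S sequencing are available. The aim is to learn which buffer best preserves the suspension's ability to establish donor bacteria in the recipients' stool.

Gavage is a poor choice when donor-like stool is needed within days. In young Jackson females given Taconic microbiota, it takes about a week to achieve what co-housing does in one day. This experiment, though, tests the prepared suspensions themselves. A donor in the cage would supply fresh faeces and deliver none of them, so gavage is the right route.

1. Assign recipients to each buffer, to freshly prepared suspension, or to no transfer. The fresh group shows what gavage achieves without storage, and the last group shows what grows back unaided.
2. Provide ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, followed by one day of plain water. This depletes the resident bacteria and leaves a gap before dosing.
3. Gavage on two consecutive days, using the same amount of starting faeces for every preparation, so that dose is not confused with buffer.
4. Cage the groups apart from one another and from donors. Mice eat their cage mates' faeces, which would blur the comparison.
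5. Allow at least a week before judging any buffer, because even fresh material needs about that long. This schedule isn't established for stored material, so first follow a few recipients for four weeks under the planned housing, including the day you intend to score.
6. Sequence stool from recipients and from untreated mice of both colonies. Comparing donor-specific and native variants separates establishment of the inoculum from rebound of the original community.
7. Leave total bacterial load out of the ranking. It returns within a day of gavage, and about four days after antibiotics stop in mice given nothing, so even a useless buffer could look successful.

Go ahead with gavage, and choose the buffer whose recipients come closest to the donors in composition.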